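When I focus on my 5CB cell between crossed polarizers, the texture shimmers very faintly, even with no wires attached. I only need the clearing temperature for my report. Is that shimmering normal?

Yes, that's normal. In the nematic phase, thermal motion constantly makes the local molecular alignment wobble, and crossed polarizers turn those wobbles into a faint flicker. It needs no voltage and won't affect your clearing temperature, which should be near 35 °C for 5CB.

To measure it:

1. Rotate the cell until the texture is bright, and keep the lamp low so it doesn't warm the sample.
2. Heat to about 32 °C, let it settle, then continue at 0.2 to 0.5 °C per minute.
3. Note the temperatures at which dark patches first appear and the last bright region vanishes. The shimmer disappears along with the texture.
4. Cool a few degrees and repeat twice. Report the mean temperature of complete clearing on heating, along with the range and heating rate.

The texture may return a few tenths of a degree lower on cooling, which is also normal.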